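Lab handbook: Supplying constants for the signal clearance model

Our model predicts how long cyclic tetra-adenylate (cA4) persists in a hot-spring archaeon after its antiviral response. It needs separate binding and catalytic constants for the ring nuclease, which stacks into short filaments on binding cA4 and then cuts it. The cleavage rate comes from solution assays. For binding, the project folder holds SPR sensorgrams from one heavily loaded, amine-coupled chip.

Remeasure KD at lower protein densities before modelling.

1. Prepare six surfaces by twofold dilution, from 1 µM to about 30 nM. Crowded subunits can assemble and cleave, and departing products mimic dissociation, potentially inflating KD tens of times.
2. Run cA4 and an HPLC-verified non-cleavable analogue on each. If only cA4's KD falls with density, turnover is indicated.
3. Enter cA4's low-density plateau, checking that the analogue agrees, because the model already counts catalysis separately. Without a plateau, record an upper bound.
4. Never simply rescale old values, because evidence for this bias comes from one protein.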